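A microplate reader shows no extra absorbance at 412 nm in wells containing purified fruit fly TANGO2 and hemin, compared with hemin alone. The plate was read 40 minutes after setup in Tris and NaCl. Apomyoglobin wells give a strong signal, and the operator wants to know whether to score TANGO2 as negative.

These wells had only 40 minutes and no reductant. TANGO2 proteins can need over four hours with ferric hemin, which a fast-binding control won't reveal. Replate 10 µM each of protein and hemin with and without 5 mM fresh dithiothreitol, which can hasten and increase the signal. Seal the plate, keep it dark at 20 °C, and read hourly for six hours, subtracting matched, buffer-corrected hemin-only and protein-only wells. Timing is poorly established across species, so check both curves for growth at 412 nm before scoring.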